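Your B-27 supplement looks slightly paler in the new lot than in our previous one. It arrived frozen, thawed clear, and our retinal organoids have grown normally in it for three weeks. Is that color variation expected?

Yes, slight color variation between B-27 lots is normal, since it contains biologically derived components such as bovine serum albumin. Yours arrived frozen, thawed clear and has supported three weeks of normal growth, so you can keep using it.

- Store it at -20°C, protected from light, in single-use aliquots to avoid repeated thawing.
- Record the lot number and changeover date, and keep each experiment on one lot where possible. For long organoid cultures, it's worth reserving enough to finish the series.
- If a bottle ever looks cloudy, has particles that persist after thawing or coincides with poorer growth, set it aside and send technical support the lot number and a photo.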